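A hasty reader would take bright, uninduced Pseudomonas putida cultures as the background level of a tetracycline-controlled fluorescent reporter. Yet a switch that behaves in E. coli can be almost fully on in this host, possibly for lack of repressor. Empty-vector cells reveal the real floor. Any nominal "off" needs such an outside reference.

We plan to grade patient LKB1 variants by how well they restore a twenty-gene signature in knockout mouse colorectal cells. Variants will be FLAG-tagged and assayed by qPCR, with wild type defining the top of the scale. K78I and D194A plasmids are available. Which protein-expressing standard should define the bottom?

This scale also needs a zero, and a standard that still works compresses it. A weakly active mutant would resemble the uninduced culture, making useful variants look dead. Here, however, a small remainder probably produces the large signal, so the choice of allele is what matters.

K78I, despite its kinase-dead reputation, reportedly retains about 10% activity and restores nearly wild-type transcription. D194A resembles the knockout.

1. Anchor the bottom with D194A, and run empty vector alongside.
2. Match LKB1 protein levels.
3. Verify the anchor by phospho-SIK, with lysate dilutions demonstrating sensitivity below 10%.
4. Include K78I as a partial-activity standard, and never equate a restored signature with full activity.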